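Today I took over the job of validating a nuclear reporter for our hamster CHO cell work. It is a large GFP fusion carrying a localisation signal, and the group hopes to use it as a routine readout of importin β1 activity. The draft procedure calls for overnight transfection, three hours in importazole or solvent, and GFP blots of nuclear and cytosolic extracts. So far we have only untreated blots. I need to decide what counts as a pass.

I should run a non-nuclear GFP fusion from the same promoter, and pass the reporter only if its nuclear loss exceeds the general decline. Importazole can deplete plasmid-expressed proteins even in this short window. If I accepted any nuclear fading, I could approve a reporter that merely tracks abundance. If I demanded cytosolic build-up, I could reject a good one.

Both fusions will get drug and solvent on at least three separate occasions. Lamin and GAPDH will serve as my purity checks and as the nuclear and cytosolic normalisers. My score will be the nuclear drug-to-solvent ratio divided by the cytosolic drug-to-solvent ratio. A uniform loss scores one. A pass requires scores consistently below one, reporter bands comfortably above the control's nuclear background, and no matching drop in that background.

I will also save unfractionated lysate from every condition. The depletion is documented for only a few proteins and is not seen everywhere, so I need to learn whether it happens in CHO cells and whether it affects both fusions alike. If totals plunge, I will check viability and cut the dose or time.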